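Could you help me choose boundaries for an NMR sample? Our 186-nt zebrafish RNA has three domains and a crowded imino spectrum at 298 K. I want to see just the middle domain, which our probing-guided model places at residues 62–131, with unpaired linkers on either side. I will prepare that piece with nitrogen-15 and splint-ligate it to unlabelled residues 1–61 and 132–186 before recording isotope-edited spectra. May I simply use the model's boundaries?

The usual approach is to cut where the model shows linkers, and its weakness is that models can miss pairing and contacts involving terminal residues. That matters when a fragment must fold alone. Leftover strands can mispair, shorter pieces can recover, and one nucleotide can change the result. One then needs a 10-nt deletion series, asymmetric cuts beyond the failures, and a single-nucleotide finish.

Your measured sample, however, contains all 186 residues. Every strand regains its partner on ligation, so the boundaries only determine which residues are visible. Use the ones you have.

1. Check that the junctions suit your transcription and ligation chemistry, and shift them slightly if necessary.
2. Prepare pieces with homogeneous ends and no added residues. Each junction needs a 5′ monophosphate and a 3′ hydroxyl.
3. Try the ligation at small scale, then scale up and purify the complete product on a denaturing gel.
4. Refold it as you did the original RNA, and compare their 1D imino spectra as routine quality control.
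5. Record the edited spectra and start assigning.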